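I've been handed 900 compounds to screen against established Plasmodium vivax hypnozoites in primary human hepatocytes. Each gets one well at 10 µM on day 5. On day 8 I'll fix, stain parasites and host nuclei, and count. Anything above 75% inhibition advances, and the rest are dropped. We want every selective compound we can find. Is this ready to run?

My signal needs something to happen after the drug acts, and that later step is exposed to the drug too. Whenever a treatment alters the reporting step, the change passes for a change in the thing being studied. In Raman microscopy of liquid crystals, the voltage that turns the molecules also distorts the focus, so optics can pass for rotation.

Here a damaged parasite stays countable until it's cleared, which appears to need a healthy hepatocyte. Counts often rebound at host-toxic doses. A compound active at 1 µM and toxic at 5 µM could look inert, and I'd drop it.

So the plan needs a third category, because toxic wells are unresolved. I'll retest everything causing about 20% nuclei loss or more, even if its parasite count hasn't fallen, starting at 1 and 0.1 µM. Most will prove nonselective. Promising ones get twelve threefold dilutions from 50 µM in duplicate, and must inhibit reproducibly at doses that spare the nuclei.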